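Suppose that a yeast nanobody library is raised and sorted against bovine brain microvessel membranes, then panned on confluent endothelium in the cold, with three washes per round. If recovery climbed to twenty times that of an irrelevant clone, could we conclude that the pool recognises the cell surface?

The claim concerns one part of a sample, but the number comes from all of it. Such totals absorb contributions from adjacent material. Culturing a whole lymph node likewise overstates bacterial entry, because organisms lodged in its capsule also form colonies.

Here the adjacent material is extracellular matrix, which can be present in both immunogen and monolayer. The twentyfold excess would show binding to something in the well, and could greatly overstate surface binding.

Such libraries can hold more matrix binders than cell binders, and both beat an irrelevant clone. Repeat the selection, preceding every round from the first with two hours at 4°C on the target cells' own decellularized matrix. Collagen alone would probably miss most of these clones. Pass unbound yeast to live cells, measure the fraction recovered from each substrate, and require a cell-to-matrix ratio well above one.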